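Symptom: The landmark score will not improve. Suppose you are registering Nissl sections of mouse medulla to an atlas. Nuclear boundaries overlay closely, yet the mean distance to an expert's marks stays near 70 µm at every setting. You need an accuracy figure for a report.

The reference points were placed by hand, so the score includes the expert's error. On well-registered simulated hindbrain, that can be several times the algorithm's, and it may dominate here too. Re-marking cannot reveal a steady bias.

Make a stack of distorted atlas slices with saved transforms. Have the expert mark it blind, and register it. Measure both marks and registration against the true mapping, then against each other. Report all three errors, noting that the algorithm's is probably optimistic, and list your 70 µm as combined error.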